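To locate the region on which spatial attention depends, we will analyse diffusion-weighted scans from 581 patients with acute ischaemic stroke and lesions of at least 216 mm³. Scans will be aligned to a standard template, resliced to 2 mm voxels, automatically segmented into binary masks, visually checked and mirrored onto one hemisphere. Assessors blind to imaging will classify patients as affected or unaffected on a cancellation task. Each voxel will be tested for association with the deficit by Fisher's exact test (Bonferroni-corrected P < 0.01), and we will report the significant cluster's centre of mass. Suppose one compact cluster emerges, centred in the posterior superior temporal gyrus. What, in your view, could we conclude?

Let's put the scales side by side. Each voxel is 8 mm³, so our smallest lesion covers 27 voxels, while a territorial infarct of 100 mL covers over 12,000. Registration errors are perhaps a few millimetres and partly average out. Arterial territories span many centimetres, and their branching produces similar patterns of damage in patient after patient.

Now suppose the critical site lies near the edge of the middle cerebral territory, or the function depends on two sites or a passing tract. The lesions that cause the deficit will usually also take tissue nearer the arterial trunk. That bystander tissue is strongly associated with the deficit, and because it is damaged more often, we have more power there. With roughly 100,000 voxels tested, we need P below about one in ten million. A critical voxel damaged in only a handful of patients may miss that threshold, while a bystander damaged in eighty passes easily. Bonferroni correction cannot help, because the association is real, and more patients only make the bias more consistent. The displacement could plausibly be a centimetre or two, as a rough estimate, which is enough to name the wrong gyrus. The posterior superior temporal gyrus lies in just such commonly infarcted territory.

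Mirroring adds a second problem. Neglect is much more common and severe after right-sided strokes, so we are pooling sites that are not functionally equivalent. This mainly dilutes the signal and hides laterality.

We could conclude that damage around this cluster predicts cancellation failure, but not that attention depends on the posterior superior temporal gyrus. The critical tissue could be parietal cortex, underlying white matter or several sites, and compactness does not distinguish these. We should separate the hemispheres, model voxels jointly with lesion volume and tract disconnection, and simulate deficits from candidate regions in our own masks to see which also yield this cluster.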